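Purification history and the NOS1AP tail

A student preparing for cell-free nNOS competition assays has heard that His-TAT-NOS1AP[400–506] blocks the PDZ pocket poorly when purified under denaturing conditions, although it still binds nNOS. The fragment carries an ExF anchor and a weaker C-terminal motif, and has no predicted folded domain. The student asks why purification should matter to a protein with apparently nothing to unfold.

A quick pulldown would wrongly suggest that little has changed. Without washes, binding is only about threefold weaker, whereas pocket competition is about thirtyfold weaker. A version lacking the terminal motif binds equally well from either preparation. The anchor therefore likely hides the defect, although assay format may contribute; measuring binding and occupancy under matched conditions would separate these explanations.

Even without a folded domain, the fragment probably needs local structure to place both motifs on nNOS at once. That structure may fail to return when denaturant is removed. Alternatively, the terminal motif may be clipped, modified or buried in oligomers. Lysis and buffers can also differ, so the loss is attributed to the protocol as a whole.

To test denaturation itself, divide a native batch, denature one half and mock-treat the other. Return both to the same buffer, match their soluble concentrations, and compare displacement of a pocket probe by fluorescence polarization. Check intact mass for clipping or modification.

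For the assays themselves, purify natively with lysozyme-based lysis and accept batches on pocket occupancy.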